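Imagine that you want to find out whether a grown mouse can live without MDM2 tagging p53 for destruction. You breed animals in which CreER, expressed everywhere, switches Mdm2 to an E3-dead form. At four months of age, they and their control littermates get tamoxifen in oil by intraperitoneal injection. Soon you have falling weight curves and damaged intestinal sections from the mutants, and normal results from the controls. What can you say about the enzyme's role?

Data like these can arise when two tolerable things coincide. The mutation lets p53 pile up, and the abdominal injection, we suspect, supplies the stress that sets it off in the gut. Your controls received only the injection. However carefully you matched them, they cannot tell you how a mutant would fare without it.

So you change the route. The same doses placed under the skin can recombine the allele about equally well, yet leave the gut essentially normal and the animal alive for months.

First, have subcutaneous dosing written into your protocol. For mice above 20 g, use 3 mg on day one and 2 mg on days two through four. Divide dose by concentration: at 20 mg/mL, you draw up 150 microliters, then 100. Rotate across the back and check that nothing leaks.

Second, start with a handful of mutants and Cre-positive wild-type littermates. Weigh them daily and sample tissues five and ten days after the first injection. Expect p21 in gut and spleen to rise at the first point and fade by the second, while p53 remains high. Liver and pancreas lag behind. Measure plasma lipase, ALT and AST, because a mouse of normal weight may have lasting pancreatic or passing liver injury.

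Third, prove that induction worked, using allele-specific PCR, p53 accumulation and ideally a Cre reporter. A conditional Mdm2 deletion makes a good positive control. Those mice should lose weight by about day four, even with subcutaneous dosing.

Fourth, measure recombination again at the finish, in case unswitched cells have replaced switched ones. Include both sexes, allow for male hernias near day sixty, and log those separately.

Finally, if mutants fall ill around induction, compare routes at equal dose and recombination before saying "essential." All this rests on one allele and few animals, especially long term, and we cannot say whether oil, local tamoxifen or absorption rate is responsible. Pilot other sensitizing alleles yourself. For ordinary lines, intraperitoneal dosing remains fine.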